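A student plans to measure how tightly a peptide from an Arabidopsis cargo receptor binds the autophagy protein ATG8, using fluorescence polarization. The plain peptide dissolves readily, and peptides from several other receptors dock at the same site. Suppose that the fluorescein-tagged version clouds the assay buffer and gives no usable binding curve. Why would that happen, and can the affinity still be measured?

**1. What has gone wrong?**

Bench experience shows that attaching a dye can make a soluble peptide insoluble. Losing fluorescence on centrifugation would reveal material out of solution, without explaining why it came out. The failed curve does not rule out binding.

**2. Which peptide should carry the dye?**

Label another receptor's peptide that uses the same site, preferably binds more tightly, and stays dissolved when tagged. The student's peptide can then displace it without any label, lowering polarization. This swap is established for yeast kinetochore peptides, though it has not been compared with trying another dye or linker.

**3. How should the student validate it for ATG8?**

Titrate ATG8 into 0.1 µM tracer to find its dissociation constant. Hold the protein at half-maximal binding and add 0 to 40 µM unlabeled peptide, a range suited to low-micromolar affinity. Require a sigmoidal fall that a nonbinding peptide does not produce. Then fit a competition model, report an approximate, indirect affinity, and keep the student's peptide as the positive control.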